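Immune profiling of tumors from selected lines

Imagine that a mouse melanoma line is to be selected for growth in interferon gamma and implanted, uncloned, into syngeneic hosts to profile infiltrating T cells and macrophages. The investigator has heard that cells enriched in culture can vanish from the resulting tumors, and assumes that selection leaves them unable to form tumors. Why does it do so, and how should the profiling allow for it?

The customary analysis assigns the infiltrate to the enriched cells without checking that the tumor contains them. In MDA-MB-231 selected for invasion, near-tetraploid cells dominate the culture, yet almost every tumor grows from remaining cells that genetically resemble the original line.

The disappearance is clear, but the investigator's explanation is only a hypothesis. Cells that cannot form tumors and cells that are merely outgrown would both be missing from a mixed graft. Nor should the same loss be presumed for melanoma in an immunocompetent host.

Identify a heritable marker, such as a copy-number difference, that tells enriched from parental-like melanoma cells. Quantify both in the inoculum. At harvest, divide each tumor between immune profiling and the same marker assay, separating melanoma cells from host cells before calculating shares. If the enriched cells are depleted, a reasonable way to probe their capacity is to purify them, retest interferon resistance, and implant them alone.

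For the present study, report each infiltrate alongside its tumor's composition, and associate it only with the populations recovered there.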